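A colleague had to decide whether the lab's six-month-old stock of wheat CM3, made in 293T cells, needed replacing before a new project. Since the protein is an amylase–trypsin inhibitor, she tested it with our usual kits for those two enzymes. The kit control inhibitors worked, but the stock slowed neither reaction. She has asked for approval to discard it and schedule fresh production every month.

These results do not justify either decision. CM3 expressed in human cells can lack both activities on the day it is purified, so the stock may have lost nothing, and its replacement could fail the same tests. The kit controls show only that the assays work. Nor has misfolding been demonstrated, as native CM3 acts within a mixed tetramer and the absence of its partners may matter.

She should repeat the assessment with α-glucosidase, the target with the best support for this material. That support is narrow, so one small fresh preparation is needed to verify concentration-dependent inhibition, with acarbose and a mock purification as positive and negative controls.

With old and new protein in identical buffer, she should incubate dilutions with the yeast enzyme for 10–15 minutes at 37 °C, add p-nitrophenyl-α-D-glucopyranoside and record blank-corrected slopes at 405 nm. Dividing the fresh protein's half-inhibitory concentration by the old stock's and multiplying by 100 estimates the percent activity retained, though batch differences will contribute. The stock should stay in the freezer until she has that figure.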